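# Choosing the First Mass for HCD Metabolomics on an Orbitrap Fusion

In small-molecule MS/MS, it is common to start every higher-energy collisional dissociation (HCD) scan at m/z 50 to keep small diagnostic fragments. This works on a Q Exactive, so you might expect it to transfer to an Orbitrap Fusion. On an affected Fusion, however, starting at 50 gives poor positive-mode HCD spectra for precursors above about m/z 250. Fragments above roughly five times the first mass, the scan's lower limit, are poorly detected. The evidence is a few unquantified example spectra, and results differ between labs, so check your instrument before giving up small fragments.

The suspected cause is inefficient transmission of the whole ion range, but the following check works whatever the cause.

## Check your instrument

1. Infuse a standard near m/z 400 that gives fragments both above and below m/z 250.
2. Alternate first masses of 50 and 85 several times, keeping all other settings fixed.
3. Compare absolute intensities. Your instrument is affected if ions above m/z 250 reproducibly gain intensity with the higher start while those at m/z 85–250 change little.

## If your instrument is affected

Begin with a first mass of m/z 85 for a general data-dependent or data-independent method. This is a workable setting, though it isn't established as the best, and it discards fragments below 85. It is working if your standards show their expected heavier fragments and match their library spectra well.

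If you need fragments below 85, the first thing to try is a separate scan or injection starting at 50. This costs cycle time or extra sample and run time. Its benefit isn't established, so confirm that it recovers the fragments you need.

By the fivefold rule, starting at 85 may still weaken ions above about m/z 425. If those matter, repeat the check with a heavier standard, comparing 85 with a higher start. If they gain intensity, first try a start near one fifth of the heaviest needed fragment's m/z, such as 120 for 600. This setting is an extrapolation and sacrifices more small fragments.

## Decide

Starting at 50 remains reasonable on a Q Exactive and for Fusion precursors below about m/z 250. Whether the loss extends to negative mode, newer Tribrids, ion trap detection, resonant collision-induced dissociation or larger analytes isn't established, so run a similar comparison under those conditions.

If the heavier ions gain intensity in your check while the lighter ones hold steady, start your general method at m/z 85. If they do not gain, keep m/z 50.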